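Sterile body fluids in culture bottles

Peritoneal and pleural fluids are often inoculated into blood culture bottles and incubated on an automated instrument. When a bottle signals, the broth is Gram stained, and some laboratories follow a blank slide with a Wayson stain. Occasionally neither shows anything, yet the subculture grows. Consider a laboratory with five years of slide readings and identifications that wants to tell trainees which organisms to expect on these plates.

A list copied from the commonest fluid isolates would underrate organisms that microscopy tends to overlook. In adult blood cultures, yeasts, chiefly Candida albicans, can supply about half the isolates escaping both stains despite being uncommon overall. That proportion may not transfer to fluids, so measure it. For each group, count isolates seen on the first Gram (G), on Wayson only (W), and on neither (M). Calculate the fraction rescued, W/(W+M), and the fraction missed twice, M/(G+W+M). Rank groups by prevalence multiplied by the latter.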